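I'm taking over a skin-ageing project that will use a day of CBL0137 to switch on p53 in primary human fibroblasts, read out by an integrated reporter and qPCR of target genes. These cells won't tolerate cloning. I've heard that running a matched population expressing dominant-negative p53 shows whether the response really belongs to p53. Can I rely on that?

These signals arise whenever the promoters fire, whatever sets them off. CBL0137 activates an integrated p53 reporter in cancer cells lacking p53, and induces endogenous targets largely without it, in primary fibroblasts too. With no comparison, I could get two agreeing assays and credit the wrong driver. Reports from different labs are mixed, so our fibroblasts need their own test.

Dominant-negative p53 is a sound way to do it, provided I show that the block works. I'll treat empty-vector and dominant-negative cells for 24 hours with vehicle, tightly spaced CBL0137 doses around 1 μM, and etoposide. Etoposide should raise the reporter and transcripts only in the empty-vector cells. If both respond, I'll sort out the block before interpreting anything.

I'll record absolute and fold increases, since disabling p53 can lower the baseline, and judge each gene separately, since some remain partly dependent. Induction that disappears counts as p53-dependent, and induction clearly above vehicle and background in blocked cells has an independent component. I'll transduce both populations this week.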